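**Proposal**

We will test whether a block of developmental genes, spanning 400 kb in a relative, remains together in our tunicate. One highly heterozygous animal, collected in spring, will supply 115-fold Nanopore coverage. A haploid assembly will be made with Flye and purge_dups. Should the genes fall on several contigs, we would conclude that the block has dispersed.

**Review**

This inference treats the end of a reconstructed piece as a boundary in the real object. But reconstruction also stops wherever the input offers two competing continuations, and deleting one afterwards doesn't restart it.

The animal's divergent haplotypes offer just such choices. An intact block could therefore look scattered, and you would report a rearrangement that never happened.

If the purged draft is fragmented, use its flagged haplotigs to filter the reads. Align against the complete draft with LAST and last-split, exclude reads assigned to haplotigs, and reassemble everything else from the beginning. Iterate, adjusting depth cutoffs, until none is flagged. Choose among all rounds by contiguity and low BUSCO duplication, with completeness preserved, since the last needn't be best. Claim dispersal only if that assembly shows the genes within long stretches of different neighbours.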